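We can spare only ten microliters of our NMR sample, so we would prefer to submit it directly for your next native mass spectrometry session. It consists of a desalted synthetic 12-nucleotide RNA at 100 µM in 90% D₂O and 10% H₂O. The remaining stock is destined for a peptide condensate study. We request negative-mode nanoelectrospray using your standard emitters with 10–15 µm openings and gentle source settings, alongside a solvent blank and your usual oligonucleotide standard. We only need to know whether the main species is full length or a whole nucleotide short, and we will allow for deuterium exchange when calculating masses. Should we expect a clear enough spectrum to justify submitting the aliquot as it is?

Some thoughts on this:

A 12-nucleotide RNA weighs about 3.8 kDa, and losing one residue removes roughly 305 to 345 Da. At three to five negative charges, the candidates would be at least 60 m/z units apart, so even fairly broad peaks would answer the question.

Deuterium will shift and broaden those peaks. Counting hydroxyl, phosphate and base protons gives around fifty exchangeable sites, so the shift is at most about 50 Da, with back-exchange reducing it. That is far smaller than a nucleotide and is already being allowed for.

Sodium adducts deserve more thought, because openings of 10–15 µm produce larger droplets than submicron tips and concentrate more residual salt onto each molecule. Each sodium replacing a proton adds 22 Da. However, it would take about fourteen to make a truncated strand resemble the full-length one, and such a strand has only about ten phosphates. Desalted material should mostly show a short, recognizable ladder starting at the unadducted mass. The peptide belongs to a later experiment, so it has no bearing on this aliquot.

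Would it spray well enough? Water's high surface tension makes negative-mode discharge more likely, but aqueous nanospray is routine at this emitter size, and heavy water has nearly the same surface tension with only about a quarter more viscosity. The RNA is already charged, and its counterions provide some conductivity. Ten microliters at 100 µM contains a nanomole, which is ample, and would last over half an hour at a few hundred nanoliters per minute. That concentration may produce some dimers, but these would not make the main strand appear one residue shorter. The blank and standard will help distinguish background or instrument trouble from the sample itself.

Yes, I think a spectrum clear enough to distinguish full-length RNA from a species one nucleotide short is very likely. Go ahead and submit the aliquot as it is.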